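Electrical resistance across a sheet of brain-barrier cells made from mouse stem cells keeps rising for about a week. Many human versions peak in two days, and the difference is unexplained. Testing mouse sheets on the human schedule condemns them as leaky. My note is that a fast performer's deadline turns lateness into apparent inability.

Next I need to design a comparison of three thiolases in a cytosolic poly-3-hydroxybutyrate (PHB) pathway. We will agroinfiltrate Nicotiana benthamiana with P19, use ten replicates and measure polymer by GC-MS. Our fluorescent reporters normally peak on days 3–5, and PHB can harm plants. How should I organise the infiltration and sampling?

I have a familiar quick signal available to time an unfamiliar output, which invites scoring the latter before it exists in measurable amounts. Reporters are my human cells, and polymer is my mouse sheet. Following the reporters could make all three thiolases look useless.

The analogy can't give me a date. What is known here is that cytosolic PHB can be undetectable on days 3–5, probably because it accumulates slowly, but is quantifiable on day 13 after re-infiltration. So I won't rush the harvest for fear of harm. I will mark the patches on day 0, repeat the identical mixtures from fresh cultures on day 5, including pathway-free controls, and record damage and freeze 100 mg samples on day 13.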